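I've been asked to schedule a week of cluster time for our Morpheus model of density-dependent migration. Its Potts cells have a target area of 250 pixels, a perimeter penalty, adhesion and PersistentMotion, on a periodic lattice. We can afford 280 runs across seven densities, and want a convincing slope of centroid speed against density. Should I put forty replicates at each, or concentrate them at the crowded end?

Either allocation spends everything on repeating one set of rules. Repetition measures chance variation. If the rules allow something physically impossible, every run has the same permission, and the error bars simply tighten around the wrong value.

What do these rules allow? They regulate how many pixels a cell owns and how much border it has, but never insist that it be a single body. Under propulsion, a cell can split and leak past neighbours that ought to stop it. That would raise the crowded end of my curve, just where I was thinking of buying precision. Even the sign is at stake: enforcing connectivity can turn a positive slope negative, probably by preventing that leakage. I can't tell from our parameters whether we're affected.

So the first seventy runs go to validation: five per density as written, and five with ConnectivityConstraint and no other change. I'll watch the dense ones with a colour per cell, count components with the lattice wraparound taken into account, and plot fragmentation, speed and persistence time against density. Faster cells that are no more persistent would add to my doubts.

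I'll reserve another batch for checking isolated cells under the constraint, recalibrating if necessary, and varying propulsion and contact energies. Only then will I divide the remaining runs, using the scatter among simulations whose cells stay intact.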